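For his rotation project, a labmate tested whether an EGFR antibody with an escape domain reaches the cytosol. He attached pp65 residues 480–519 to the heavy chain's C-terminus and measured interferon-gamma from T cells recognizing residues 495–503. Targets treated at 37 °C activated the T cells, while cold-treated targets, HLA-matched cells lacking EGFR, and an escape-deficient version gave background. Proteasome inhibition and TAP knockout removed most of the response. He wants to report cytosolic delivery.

His reading is sound. This assay misleads when the fusion stops at the epitope's final residue, because that finished end can bind surface MHC-I without any uptake. His insert continues for 16 native residues beyond position 503. Such a tail blocks loading from outside and is long enough to be processed inside, so the epitope has to be cut free before T cells can see it. His controls agree with that route. He can keep the construct and report cytosolic delivery in these cells as planned.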